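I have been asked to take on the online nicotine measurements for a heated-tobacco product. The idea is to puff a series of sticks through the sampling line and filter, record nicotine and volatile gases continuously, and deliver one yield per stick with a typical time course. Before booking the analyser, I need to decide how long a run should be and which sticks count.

My habit would be to drop the start of the series and trust the rest. But with IQOS on FTIR, the start is where nicotine and the volatile gases coincide, and the gap opens afterwards. I would be selecting for delay. I can't assume that my product and rig do the same, so I need to look.

Cigarettes won't serve as a stand-in. They lose sample to build-up too, but their nicotine doesn't slip progressively later.

I need ten or more real sticks, beginning with a clean line and filter, and two numbers from each: the nicotine lag and the integrated yield with its tail. A shrinking peak alone wouldn't tell me that the total had shrunk. One further stick after cleaning and a filter change will show whether I can reset things.

Stable numbers would let me count every stick. With drift, I'd try sets of four, resetting between sets. That is manageable, but whether it gets me nearer the real yield is a separate question, so I want direct pad totals beside it. I'll book the long run first and order pads today.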